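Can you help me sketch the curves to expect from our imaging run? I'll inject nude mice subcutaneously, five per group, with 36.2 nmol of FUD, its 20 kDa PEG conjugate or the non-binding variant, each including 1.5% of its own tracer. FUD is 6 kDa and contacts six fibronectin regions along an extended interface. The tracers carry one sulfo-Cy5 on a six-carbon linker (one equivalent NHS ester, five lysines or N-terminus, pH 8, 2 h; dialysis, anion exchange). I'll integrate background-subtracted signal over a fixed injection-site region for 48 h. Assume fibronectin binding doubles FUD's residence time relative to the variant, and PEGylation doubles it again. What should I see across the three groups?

The NHS labelling catches my eye first, because you only see the tracer, and its dye could sit on any of several amines. If that spoiled binding, FUD would look like the variant. But one small, soluble dye on a flexible linker would have to disable an interface spanning six fibronectin regions. It might weaken a local contact while the rest hold, so I'd expect the tracer to follow its parent peptide well enough.

I'd normalise each mouse to its early peak and sketch three falling curves, with the variant fastest, FUD in the middle and PEG-FUD slowest. Treating clearance as roughly exponential, the half-lives and total areas under the curves run about 1:2:4. When PEG-FUD is down to 50%, FUD should be near 25% and the variant near 6%.

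Your assumptions don't fix the absolute times, but taking 3 h for the variant as an illustration gives 6 h for FUD and 12 h for PEG-FUD. That leaves about 0.4%, 6% and 25% at 24 h, and by 48 h only PEG-FUD retains appreciable signal, around 6%.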